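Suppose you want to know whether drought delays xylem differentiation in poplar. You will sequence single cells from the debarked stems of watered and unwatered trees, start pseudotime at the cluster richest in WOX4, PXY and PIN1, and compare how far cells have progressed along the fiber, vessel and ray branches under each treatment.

**1. What must be right before a delay can be measured?**

The starting point must be right. In poplar wood, a cluster chosen by these markers may be ray parenchyma. The ray branch would then run backward, and a larger share of rays under drought could look like stalled early cells. Evidence for this swap is limited and varies between labs, so test your own cluster.

**2. How do you test it?**

Within each treatment, score photosynthesis genes, meristem-initiation genes and the cambial marker ANT against the other clusters. Photosynthesis alone means putative ray, which should not be the root. High meristem expression with low photosynthesis keeps it a candidate origin, even without ANT. For anything else, subcluster and withhold direction until you have references that include cambium.

**3. What if it looks like ray?**

First try correlating each cell with whole transcriptomes of microdissected rays, vessels and fibers, accepting labels where shared upregulated genes agree. Then seek separate ray and axial origins where meristem-initiation genes peak, and compare treatments along each lineage.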